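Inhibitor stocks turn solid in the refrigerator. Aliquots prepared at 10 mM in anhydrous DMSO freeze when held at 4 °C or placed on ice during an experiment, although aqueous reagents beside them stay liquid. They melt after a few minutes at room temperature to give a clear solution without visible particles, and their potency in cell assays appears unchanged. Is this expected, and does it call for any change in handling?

Yes, this is expected, and nothing suggests your stocks are damaged. Pure DMSO freezes at about 18.5 °C, so it solidifies in the refrigerator or on ice while aqueous reagents stay liquid. A clear solution with unchanged potency is fine to keep using.

The only change needed is to keep the working aliquot at room temperature during the experiment, unless the compound is known to be unstable. A good routine is:

1. Store long-term stocks tightly capped at −20 °C or −80 °C, following the supplier's advice. Aliquots of 10 to 20 µL limit repeated thawing, and each trip from the refrigerator counts as a thaw too.
2. Let the tube reach room temperature before opening it, because DMSO readily absorbs moisture, which can reduce compound solubility and stability.
3. Thaw completely, vortex and spin briefly. The liquid in a partly frozen tube can be more concentrated than the label says.
4. Make serial dilutions in DMSO, then add them to warm medium and mix promptly to limit precipitation. A 1:1,000 dilution of your stock gives 10 µM in 0.1% DMSO, which the vehicle control should match.

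If crystals ever persist after thawing, warm the tube at 37 °C for a few minutes or sonicate briefly. Replace the aliquot if it won't clear, changes colour or loses potency.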